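A plant biologist naturally assumes that a reproducible PCR product of spliced length proves splicing. With the bZIP60 message, however, wholly unspliced template can give a little of that product, probably because hairpins disturb copying. Template-free blanks stay clean, since the false signal is made from the real material. Any detection method that transforms its input may invent a minor variant in this way.

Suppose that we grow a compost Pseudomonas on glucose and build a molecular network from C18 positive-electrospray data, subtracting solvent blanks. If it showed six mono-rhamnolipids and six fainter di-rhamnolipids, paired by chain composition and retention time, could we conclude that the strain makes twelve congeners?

The network, like the PCR trace, describes molecules after processing. Ionisation stands in for amplification, and each mono-rhamnolipid for the unspliced template, so blanks would again miss any conversion. Twelve could be twice the true number.

Electrospray can apparently attach rhamnose as well as detach it, yielding di-rhamnolipid ions convincing enough to form nodes. Calling the heavier ions parents would make matters worse by discarding the likely products. Overlay each pair's chromatograms, and where apex and shape coincide, count one compound, provisionally the dominant mono-rhamnolipid. Real di-rhamnolipids can also shed sugar, so check retention against standards of both classes, or purify a peak and count anomeric signals by NMR. Pending those checks, report six putative mono-rhamnolipids and six probable source artifacts.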